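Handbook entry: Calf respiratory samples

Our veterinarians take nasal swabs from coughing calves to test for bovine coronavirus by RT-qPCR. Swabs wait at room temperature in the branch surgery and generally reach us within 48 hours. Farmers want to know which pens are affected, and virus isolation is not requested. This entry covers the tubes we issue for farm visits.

1. Add proteinase K before issuing tubes (0.4 mg/mL in 1 mL nuclease-free water), because adding it afterward cannot undo RNase damage during shipping.
2. Mark a two-week expiry. Plain water keeps the enzyme active that long at room temperature.
3. Immerse swabs at the pen, so digestion begins there.
4. Within three days, give sealed tubes 30 minutes each at 37°C and 75°C, which avoids opening untreated material.

These conditions are extrapolated from scant human-sample evidence. Confirm recovery using duplicate calf swabs, and validate inactivation before relaxing precautions.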